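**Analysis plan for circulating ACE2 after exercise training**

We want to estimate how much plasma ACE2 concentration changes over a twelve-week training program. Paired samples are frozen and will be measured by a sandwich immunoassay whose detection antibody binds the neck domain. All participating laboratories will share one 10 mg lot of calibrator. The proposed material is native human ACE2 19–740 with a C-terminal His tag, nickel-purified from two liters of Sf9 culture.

The proposed calibrator places a C-terminal tag on an enzyme that removes C-terminal residues. ACE2, a zinc carboxypeptidase, can erase that tag while the cells are still secreting normally, leaving too little purified material for a common lot.

We will therefore make the calibrator with T371W, which obstructs the substrate pocket, and omit EDTA. At about 10 mg/L, two liters should suffice. EDTA-protected wild type, at 1 mg/L or less, would require at least ten liters. The shorter 19–615 fragment is unsuitable because our detection antibody needs the neck.

These yields are established for only one design, so pilot medium must show strong anti-ACE2 and anti-His signals before production.

Before thawing plasma, we will confirm the dimer and assay matched dilutions of mutant and reference wild type. The curves must overlap, because unequal recognition would bias every concentration. We will then read samples from the mutant standard curve, correct for dilution, subtract each participant's baseline and report the mean change with its 95% confidence interval.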